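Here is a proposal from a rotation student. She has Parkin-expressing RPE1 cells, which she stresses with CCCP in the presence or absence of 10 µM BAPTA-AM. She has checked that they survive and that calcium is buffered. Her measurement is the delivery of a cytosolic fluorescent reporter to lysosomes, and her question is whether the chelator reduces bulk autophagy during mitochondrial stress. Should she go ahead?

Yes, she should. You may remember that this concentration causes trouble when someone sees retained mitochondria and claims a calcium requirement peculiar to mitophagy, because the whole autophagy pathway may have slowed. But look at her question. The whole pathway is her subject, so a general slowdown would be her answer. Hunting for a dose that leaves flux untouched would remove the very effect she wants to measure. She should keep 10 µM, compare reporter delivery against vehicle in independent repeats, and report the result as the chelator's effect on bulk autophagy.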